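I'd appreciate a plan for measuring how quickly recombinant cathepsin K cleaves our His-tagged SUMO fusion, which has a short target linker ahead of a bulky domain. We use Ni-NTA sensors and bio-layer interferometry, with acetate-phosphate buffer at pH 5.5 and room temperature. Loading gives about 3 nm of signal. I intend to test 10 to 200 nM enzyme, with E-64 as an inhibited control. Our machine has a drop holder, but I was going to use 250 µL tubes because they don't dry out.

Put the last wash in a 4 µL drop, and keep the sensor in the drop position for the digestion. At pH 5.5 the His tag holds nickel less firmly, and a tube allows a few percent of the substrate to escape every minute. That would inflate your rates, proportionally most at 10 nM enzyme. In the drop holder, expect essentially no net loss, most likely because detached protein is recaptured. Cleavage still registers because the released domain carries no tag.

Run this sequence at 2200 rpm, with your reaction buffer in every wash and enzyme dilution.

1. Collect a 30-second baseline in 250 µL of buffer in a tube.
2. Load the fusion from a 4 µL drop until saturated. Try 14 µM for 60 seconds.
3. Return to a tube for 60 seconds to shed surplus protein. A moderate downward drift is normal, so proceed on time.
4. Switch to a fresh 4 µL buffer drop for 30 seconds. The trace should shift and then run level, which keeps the transfer artifact out of your fit. For the E-64 control, match any inhibitor solvent here.
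5. Remove the buffer and add 4 µL of cathepsin K.
6. Fit the linear stretch at about 2 to 10 seconds. Your rate in nm/s is −Δsignal/Δtime minus the blank rate in a drop. Do not carry over the slope from step 3.

Match loading between sensors and work where doubling the enzyme doubles the rate. The signal will not reach zero, since the tagged piece remains. Evaporation should be manageable if each drop lasts under about five minutes.

Drop stability rests on few replicates in buffer containing 2 M NaCl, so check that your buffer-only and E-64 traces stay nearly flat throughout. Omit the EDTA common in cathepsin buffers, because it strips nickel. If the controls keep declining, use a different attachment chemistry.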